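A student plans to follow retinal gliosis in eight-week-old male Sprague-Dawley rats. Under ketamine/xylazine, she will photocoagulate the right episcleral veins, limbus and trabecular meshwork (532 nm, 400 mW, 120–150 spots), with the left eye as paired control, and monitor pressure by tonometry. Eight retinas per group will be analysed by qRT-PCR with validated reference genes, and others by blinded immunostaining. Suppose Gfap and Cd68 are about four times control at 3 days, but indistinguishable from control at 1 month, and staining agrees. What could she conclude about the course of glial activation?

The control is the fellow eye, and injury to one eye can activate glia in the other. Each result therefore measures activation above that of a retina which may itself be mildly reactive.

At 3 days, this could only make the response look smaller, so the fourfold increase stands. At 1 month, it could create a false impression of recovery if the left retina had caught up with a persistently activated right retina. That would require the untreated eye to develop about as strong a response as the lasered eye, for both markers. Contralateral responses are generally weaker, so this is an unlikely explanation for losing a fourfold difference. It would also be conspicuous in her sections, because GFAP in a resting retina is largely confined to astrocytes at the inner surface, whereas marked gliosis produces radial staining through the Müller cells.

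She can reasonably conclude that the procedure causes early glial activation which has largely subsided by 1 month, as judged by these markers. The Gfap increase indicates reactive Müller cells and astrocytes, while Cd68 indicates activated microglia, recruited macrophages or both. Validated reference genes support the transcript measurements, and blinded staining shows that protein follows the same course. She should describe the late result as no detectable elevation over the fellow eye and give its confidence interval, since that is narrower than claiming a completely normal retina. Two sampling times do not locate the peak or show when the decline began.

Her tonometry will supply the context. Pressure after a single laser treatment often rises early and falls towards normal over the following weeks. If it did so here, the glial response waned along with the insult. If pressure stayed high, the response waned despite continuing stress.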